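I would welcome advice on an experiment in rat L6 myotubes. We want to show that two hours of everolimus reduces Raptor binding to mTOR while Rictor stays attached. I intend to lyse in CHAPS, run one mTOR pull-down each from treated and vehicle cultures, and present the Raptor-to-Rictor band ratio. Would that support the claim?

No, because that ratio conceals any loss the partners share. In starved, refed 3T3 fibroblasts lysed in digitonin, everolimus lowers recovery of both while sparing phospho-AKT S473. That is not established for myotubes in CHAPS, but your claim depends on Rictor staying bound.

Run about four matched drug and vehicle pairs, since one blot can miss a modest decline. Express each partner per precipitated mTOR, relative to vehicle, and assess signaling with input phospho-S6 and phospho-AKT. If only Raptor falls, report a selective loss of Raptor recovery. If Rictor falls too, report reduced recoverable association for both.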